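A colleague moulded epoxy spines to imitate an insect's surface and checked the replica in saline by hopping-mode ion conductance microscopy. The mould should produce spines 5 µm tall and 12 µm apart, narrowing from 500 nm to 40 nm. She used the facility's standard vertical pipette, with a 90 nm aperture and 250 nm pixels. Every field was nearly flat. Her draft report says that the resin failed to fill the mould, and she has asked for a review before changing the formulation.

Reporting failed moulding now could understate the spine height by the full 5 µm. We tend to expect a probe to widen narrow objects while preserving their height, but that requires the object to stop the probe. Here, stopping depends on current falling to the setpoint. A wall running almost parallel to the pipette hardly restricts current, so even a perfect replica could look flat.

I recommend the following before the resin is changed.

1. Assess detectability. The wall angle from vertical is arctan[(base width − tip width)/(2H)], where H is height. This gives arctan(460/10000), or 2.6°. The apex is also narrower than the aperture and far below the pixel spacing. Finer pixels would help sample it, but would not make the walls more detectable.
2. Tilt both the pipette and its hopping axis so that the opening faces the walls more directly. This is the change that matters most. A reasonable starting angle is θ = 33° above the substrate.
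3. Provide clearance. Isolated spines need hops greater than H/sin θ, about 9.2 µm. Each hides a strip H/tan θ long, about 7.7 µm, so rotate the replica to view the far sides.
4. Convert before measuring. Spines will resemble steps in the raw data. Correct the slope and rotate into substrate coordinates, where height is w sin θ + u cos θ. Here w points back along the pipette, and u is perpendicular to it and upward.
5. Verify spacing and shape by electron microscopy. Measure noise on a calibration grid at the working angle, since tilting may increase it.

The evidence for such disappearance is slim, with no established threshold angle, and the pipette might also touch spines sideways. Try the same aperture, setpoint and pixel size on an array known to be intact, then examine it for damage. If that array shows up and the replica stays flat, a moulding failure becomes credible.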